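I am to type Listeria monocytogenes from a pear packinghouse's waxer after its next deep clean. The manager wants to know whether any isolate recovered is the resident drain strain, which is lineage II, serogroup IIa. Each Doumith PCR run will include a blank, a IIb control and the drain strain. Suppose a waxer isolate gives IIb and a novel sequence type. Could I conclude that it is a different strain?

A misread or contaminated gel is the obvious fear, but the blank and side-by-side controls cover that.

I pause instead over using a marker to classify an unfamiliar genotype. Markers can be shared by groups missing from their validation, which then get the wrong name. Lineage III can be plentiful in packinghouses, and some strains carry ORF2819, so this IIb isolate could well be III although I would habitually call it I.

For that to mislead the manager, though, the answer would have to depend on which of those lineages it is. It doesn't. Either way, the isolate has a gene that the drain strain lacks, and a different sequence type. I need no tree. I will run the usual typing and, given that result, report that this isolate differs from the resident strain.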